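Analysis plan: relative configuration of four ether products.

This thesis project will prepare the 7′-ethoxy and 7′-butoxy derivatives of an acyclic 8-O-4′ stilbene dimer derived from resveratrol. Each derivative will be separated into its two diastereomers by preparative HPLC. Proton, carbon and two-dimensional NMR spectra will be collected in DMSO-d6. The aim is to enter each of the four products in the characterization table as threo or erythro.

Configuration will be assigned by comparing C-7′ and C-8′ shifts within each diastereomeric pair, using DMSO-d6 spectra acquired and referenced identically. Ethoxy will be compared only with ethoxy, and butoxy with butoxy. In keeping with precedent, the member with the higher shift at both carbons will be entered as threo. C-8′ will carry more weight, with an expected difference near 1 ppm against about 0.5 ppm at C-7′. HSQC and HMBC will identify the signals, with C-7′ lying downfield of C-8′ in both derivatives. No absolute thresholds will be applied, since spectrum-to-spectrum offsets can match these differences.

The H-7′/H-8′ couplings in DMSO-d6 will be tabulated for description only. Both configurations give about 6–7 Hz, so the customary ranking by coupling size could exchange the labels.

All four proton spectra will then be repeated in acetone-d6, and the H-8′ doublets measured, although ethers will not necessarily become distinguishable there. A larger coupling in the proposed threo member will count as support. Otherwise, that pair will be reported as provisional, pending an authentic standard or crystal structure.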